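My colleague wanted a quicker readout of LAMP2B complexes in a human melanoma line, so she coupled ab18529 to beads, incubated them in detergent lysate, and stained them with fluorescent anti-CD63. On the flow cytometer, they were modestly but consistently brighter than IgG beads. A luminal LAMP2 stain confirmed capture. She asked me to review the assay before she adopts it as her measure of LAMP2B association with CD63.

The fluorescence shows that CD63 reached the beads, but leaves open which isoform brought it. Her capture antibody can recover substantial LAMP2A, and LAMP2A associates with CD63. That alone could produce a small, repeatable shift above IgG. The luminal stain recognizes all the isoforms, so it cannot settle the matter.

I recommend incubating equal lysate portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and IgG beads. She should elute each and blot with both isoform antibodies and anti-CD63. The crucial question is whether LAMP2A turns up in the ab18529 eluate. Existing evidence is qualitative and from a single line, so her own beads need this test.

If it does, she should rerun the assay after knocking out exon 9A, checking that LAMP2B and CD63 are still expressed. A shift that remains there and disappears in LAMP2B-null lysate supports her interpretation. A shift lost along with LAMP2A depends on that isoform. Until then, mixed capture should be described as CD63 recovery by an anti-LAMP2B antibody that also recovers LAMP2A.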